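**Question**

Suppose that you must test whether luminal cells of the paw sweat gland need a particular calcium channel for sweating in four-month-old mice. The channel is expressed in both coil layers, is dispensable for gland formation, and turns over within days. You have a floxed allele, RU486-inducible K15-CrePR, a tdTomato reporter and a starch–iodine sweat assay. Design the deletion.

**Model answer**

Leftover protein often undermines a knockout, but this channel is replaced too quickly for that.

The weaker point is that one promoter determines which cells are altered. When something treated as exclusive to one entity is shared with another, the second one's behaviour is attributed to the first. The protein MPP8, used to locate the silencing complex HUSH, also binds the genome independently, so its signal can climb where HUSH is disappearing.

Here, Cre activity stands in for luminal identity, while contractile myoepithelial cells may also lose the channel. If they need it to help expel sweat, a dry paw would be wrongly blamed on luminal cells.

The particular fact to know is that K15 seems to broaden with age. Adult induction, even for two days, can reach myoepithelial cells, whereas induction during gland morphogenesis can spare them. Therefore give RU486 daily on postnatal days 5–9, at a dose piloted for pups, and assay sweating at four months against equally treated Cre-negative littermates. This age effect is not found consistently between labs, so verify it with an adult-induced comparison group. Stain day-22 paws for K8 and smooth muscle actin, and proceed only if myoepithelial labelling is near zero. At the endpoint, confirm that the channel is lost from luminal cells and retained in myoepithelial cells.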